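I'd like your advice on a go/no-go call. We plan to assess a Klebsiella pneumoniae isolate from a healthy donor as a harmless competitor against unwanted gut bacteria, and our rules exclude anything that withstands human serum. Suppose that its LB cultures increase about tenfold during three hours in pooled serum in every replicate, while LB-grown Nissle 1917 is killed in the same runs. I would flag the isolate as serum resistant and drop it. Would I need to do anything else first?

No further experiment is needed. The growth medium becomes a problem when someone wants to clear a strain because serum kills its LB culture. Nissle shows why: it dies in human serum after LB, multiplies after M9 glucose, and also resists when taken directly from the feces of mono-colonized mice. An isolate killed after LB therefore needs testing after 24 hours in M9 with 0.5% glucose and 1 mM thiamine as well.

In your case, the isolate already multiplies after LB. Survival after either medium is enough for a flag, so no result from M9 could rescue it. I would close the assessment this way.

1. Check the records against your protocol. In the standard assay, cells are washed in PBS and adjusted to 2 × 10⁷ cells/mL, and 25 µL goes into 75 µL of serum for three hours at 37 °C without shaking. The starting count should be near 5 × 10⁶ cells/mL in that mixture.

2. Divide the final count by the initial count for every replicate. Report the result as a fold increase, because simply writing "survived" would omit the fact that the cells grew.

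3. Put the Nissle counts in the same table. Their fall shows that the serum was active, so your isolate's growth cannot be blamed on a dead batch.

4. State the finding with its conditions, for example, "multiplies in 75% pooled human serum after growth in LB". Leave out any forecast of bloodstream infection, which this assay does not establish and your exclusion rule does not require.

5. Save the M9 cultures and any mouse confirmation for candidates that are killed after LB, where the answer could change your choice.

Flag this isolate as serum resistant on the LB result and remove it from the candidate list.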